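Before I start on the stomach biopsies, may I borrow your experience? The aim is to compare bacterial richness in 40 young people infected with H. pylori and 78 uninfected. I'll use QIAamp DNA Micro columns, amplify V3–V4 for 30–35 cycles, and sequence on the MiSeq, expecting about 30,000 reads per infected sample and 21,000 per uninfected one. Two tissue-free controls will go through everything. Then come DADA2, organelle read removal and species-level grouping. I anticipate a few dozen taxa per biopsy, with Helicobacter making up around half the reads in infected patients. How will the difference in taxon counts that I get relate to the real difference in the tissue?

If I imagine this comparison coming out wrong with both blanks looking clean, my first suspect is Helicobacter crowding rarer taxa out of the reads, which no blank would reveal. So I work out what remains: about 15,000 reads for other organisms in an infected biopsy, against 21,000 in an uninfected one. A taxon at 0.1% of that remaining community gets roughly 15 reads versus 21, and is detected either way. The difference matters mainly near 0.01 to 0.02%, where DADA2 loses sequences represented by only a read or two. With a few dozen taxa per biopsy, many would have to sit in that narrow band to create a false gap. I think that unlikely, and expect both rarefaction curves to have flattened.

Working back further, I reach human DNA, which tissue-free controls lack. Biopsies are full of it, and host amplicons can use up reads. Yet even losing half would leave roughly 7,500 and 10,500, still ample for communities this simple. I would just confirm the depth after filtering and make sure that nonbacterial sequences go out with the organelle reads.

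Then there is sporadic contamination, which two blanks could miss at 30–35 cycles. It may well add some taxa to individual counts, but to distort the difference it must add more to one group. Helicobacter at half the reads dilutes everything else only about twofold, and the extra depth offsets much of that. With the groups mixed across batches, I would expect similar additions to each.

I therefore expect your measured difference to reflect the real one in direction and approximate size, for the taxa that V3–V4 can resolve. Rarefying to a common number of non-Helicobacter reads should barely change it. I would trust the absolute counts somewhat less than the difference, and remember that H. pylori itself adds one taxon to each infected sample.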